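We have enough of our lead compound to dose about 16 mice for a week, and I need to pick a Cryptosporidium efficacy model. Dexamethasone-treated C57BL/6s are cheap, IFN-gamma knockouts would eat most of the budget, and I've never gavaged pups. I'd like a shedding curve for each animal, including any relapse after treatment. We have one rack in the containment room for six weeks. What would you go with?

I'd use adult dexamethasone-treated C57BL/6s with C. parvum. They fit your budget, can be sampled individually, and keep shedding while immunosuppressed, so relapse is visible. Knockouts are worth the money if your isolate infects dexamethasone-treated mice poorly, although some isolates make them too sick for follow-up. Pups clear infection naturally, so they won't suit.

1. Order 32 females aged six to eight weeks: twelve for vehicle, eight for paromomycin and twelve for one compound dose. That leaves spare compound for dosing losses, whereas two doses at eight mice each would use it all.
2. Acclimatize outside containment, then start dexamethasone phosphate in the drinking water, around 16 mg/L, a week before infection. Continue it throughout, or natural clearance will look like cure.
3. Gavage about a million fresh oocysts. Confirm shedding on day 5 and randomize whole cages, balancing the groups by count.
4. Treat on days 6 to 12, giving paromomycin at 1,000 to 2,000 mg/kg daily.
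5. Collect weighed pellets for qPCR daily during treatment, then three times weekly until day 33. Finish by taking ileum to look for residual infection.

House ear-marked mice in fours, separating them briefly for sampling, and account for cage in the analysis. Single housing can leave controls barely shedding, though this is uncertain at your inoculum, so use it only if a pilot sheds reliably. Change cages frequently, especially at the last dose, because reinfection mimics relapse. Use autoclaved bedding and agree weight-loss endpoints beforehand, since the steroid itself takes a toll.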